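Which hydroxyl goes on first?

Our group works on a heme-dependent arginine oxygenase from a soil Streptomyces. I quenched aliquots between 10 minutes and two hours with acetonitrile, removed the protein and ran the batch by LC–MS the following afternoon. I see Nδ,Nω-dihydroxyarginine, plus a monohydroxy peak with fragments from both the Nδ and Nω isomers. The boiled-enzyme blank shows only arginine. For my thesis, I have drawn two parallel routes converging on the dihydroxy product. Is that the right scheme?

Best answer: You cannot tell yet. Dihydroxyarginine can fall back to monohydroxyarginine on its own, so one of your apparent intermediates may come after the final product. That would make an ordered enzyme look unselective and understate double hydroxylation. Your blank never made the labile compound, so it says nothing about this.

Work through the following steps, of which the third matters most.

1. Repeat the time course, injecting each aliquot after the same short delay from quenching and protein removal.
2. Quantify the isomers individually. They can coelute, so use diagnostic MS/MS fragments verified with standards.
3. Keep those very supernatants on the bench and inject them again after a few hours, a day and a week. Include an internal standard to correct for evaporation and instrument drift.
4. See what increases as dihydroxyarginine decreases. With the protein gone, that increase is nonenzymatic.
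5. Ask whether decay explains your fresh samples. Using calibrated concentrations, fit the dihydroxy loss to D(t) = D₀exp(−kt). For each isomer, calculate f as isomer gained divided by D lost. Breakdown supplies roughly f·k·∫D dt, where the integral is the area under the dihydroxy curve across incubation and handling. A clear excess suggests another source, though decay may run at a different rate before quenching.
6. Offer each monohydroxy isomer as substrate to see which is converted, and sample earlier than 10 minutes. A breakdown product should trail dihydroxyarginine.

If Nδ leads and Nω grows on standing, draw arginine → Nδ-hydroxyarginine → dihydroxyarginine, followed by a dashed arrow to Nω-hydroxyarginine marked "proposed nonenzymatic breakdown." Add the direct Nω branch only with independent support.

That scheme rests on a correlation for a single enzyme, and steps 5 and 6 are suggested ways to test it on yours. Disappearance over a week does not tell you how much was lost overnight.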